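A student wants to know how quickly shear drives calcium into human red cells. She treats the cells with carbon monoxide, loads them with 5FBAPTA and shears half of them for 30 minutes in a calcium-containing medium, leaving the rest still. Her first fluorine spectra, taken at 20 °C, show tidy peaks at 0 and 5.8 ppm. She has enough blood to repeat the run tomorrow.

**1. Count the broad peak near 7.3 ppm, recorded in a lysate at 37 °C, as calcium-bound. Why does this matter most?**

That signal appears to come from calcium–chelator complex attached to protein, probably hemoglobin. At 20 °C it flattens into the baseline, so her tidy spectra may omit about a third of the chelated calcium.

**2. How should she obtain tomorrow's uptake rate?**

She should wash starting and final samples in calcium-free saline, freeze and thaw them, and acquire fully relaxed spectra at 37 °C. She then fits the areas at 0 ppm (F), 5.8 ppm (B) and 7–7.5 ppm (P). Spiking with a known amount of the chelator's potassium salt gives C, total chelator per liter of cells. Chelated calcium equals C × (B + P)/(F + B + P). Its increase divided by 30 minutes is the net flux, which she compares with that of unsheared cells.

**3. Could she simply scale up today's numbers?**

No. The assignment is indirect and the share uncertain. She should measure P, confirm that it grows with ionophore treatment, and regard today's bound fractions as probable lower bounds.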